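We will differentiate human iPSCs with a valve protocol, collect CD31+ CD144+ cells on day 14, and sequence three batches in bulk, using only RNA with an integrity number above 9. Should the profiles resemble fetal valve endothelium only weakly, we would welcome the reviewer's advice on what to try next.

Degraded RNA is the usual suspect, but your integrity threshold covers that. My concern is that you define a narrow population by features its relatives share. Any relatives present are then collected too, and their traits are credited to the target. Microbiologists meet this when coarse genetic typing counts a mouse's resident staphylococci as the strain they introduced.

Your residents are vascular endothelial cells, which arise even in valve protocols and carry both markers. They dilute endocardial transcripts, so you could abandon a useful differentiation.

I would next split the live CD144+ cells, collecting LEPR+ CLDN5− cells as endocardium, including valve, and setting CLDN5+ vascular cells aside. Use antibodies against extracellular epitopes, with a vascular positive control. Avoid selecting on NPR3, which marks chamber endocardium but misses valve cells. As this sort is little tested, compare pilot fractions by qPCR before sequencing again.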